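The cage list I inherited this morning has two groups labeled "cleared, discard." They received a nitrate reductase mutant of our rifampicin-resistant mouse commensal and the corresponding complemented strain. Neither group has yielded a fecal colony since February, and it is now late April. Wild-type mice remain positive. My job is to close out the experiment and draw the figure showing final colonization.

I need those cages kept. Two months without detectable shedding can conceal substantial gut populations, and plotting zeros might bury a complement that colonizes as well as wild type. All three groups will go to necropsy together, with fresh feces taken just beforehand. From each animal I will plate weighed, homogenized, diluted contents of the proximal small intestine, ileum, cecum and colon separately on rifampicin agar. The figure will show CFU/g, carriers and detection limits for each region. Only then can I say where the mutant persists and whether complementation worked.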